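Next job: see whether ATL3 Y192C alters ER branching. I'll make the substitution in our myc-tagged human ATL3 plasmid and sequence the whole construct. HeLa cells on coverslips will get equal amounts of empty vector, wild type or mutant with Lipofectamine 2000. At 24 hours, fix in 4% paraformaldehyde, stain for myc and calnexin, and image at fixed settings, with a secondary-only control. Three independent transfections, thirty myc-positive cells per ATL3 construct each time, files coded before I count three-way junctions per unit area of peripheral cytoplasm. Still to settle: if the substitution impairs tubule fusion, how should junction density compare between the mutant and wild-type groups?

A three-way junction forms when one ER tubule fuses into the side of another, and atlastins drive that fusion. Junctions also disappear as rings close and tubules retract, so if we slow fusion, we should get fewer junctions and longer unbranched tubules.

Could the cells' own atlastins hide this? They might if the mutant were simply inert. But atlastins work by pairing across membranes, and Y192C causes a dominantly inherited neuropathy, which fits a protein that interferes with its normal partners. With overexpression, we should have enough mutant to engage the endogenous pool.

Then we have protein dose. Equal DNA doesn't guarantee equal protein, and very high levels of even wild-type atlastin can distort the ER. To create or reverse the difference, though, the constructs would need substantially different expression across the scored cells. We have the same backbone, promoter and tag, a fully sequenced single substitution, and only myc-positive cells being counted. Their broad expression ranges will probably overlap heavily, and our fixed-setting myc images let us confirm that and compare cells of similar brightness. Dose is unlikely to decide the result.

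We might also lose some fine tubules to paraformaldehyde fixation. That would have to obscure much of the peripheral network to erase the contrast, and it would be obvious in the empty-vector cells. Modest damage should affect both groups similarly, while calnexin lets us trace the ER independently of where ATL3 sits.

So if the substitution impairs fusion, we expect fewer three-way junctions per unit area of peripheral cytoplasm in Y192C cells than in wild-type cells, with longer, less connected tubules. The plan is suitable as it stands. Wild type should look broadly like empty vector, and a mutant value below both would support dominant interference with the endogenous fusion machinery.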